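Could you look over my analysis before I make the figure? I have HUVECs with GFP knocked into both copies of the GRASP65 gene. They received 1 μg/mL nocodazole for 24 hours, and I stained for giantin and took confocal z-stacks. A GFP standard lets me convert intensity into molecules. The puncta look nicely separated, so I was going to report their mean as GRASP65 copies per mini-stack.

Change the denominator before you plot. Even well-separated puncta can each hold two mini-stacks, and under your conditions about half may do so. Your mean would then be around 1.5 times the true value. A median will not rescue it, because it can land in either population or between them.

Draw masks on deconvolved giantin images, keeping adjoining pairs together. For every mask, extract the long axis and the background-subtracted GFP sum, and convert the latter to copies.

Next, calculate n = max(1, round(long axis/0.6 μm)), substituting your own single-stack length if you can get electron micrographs. Puncta from about 0.9 to 1.5 μm will count twice. Inspect anything longer for crowding. For each cell, plot total copies divided by total n, and give the measured dimer fraction in the legend.

This degree of pairing has not been found everywhere, so test it in your cells. The singles alone should give a similar answer, the doubles should have about twice their signal, and super-resolution images of a few doubles should reveal two stacks.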